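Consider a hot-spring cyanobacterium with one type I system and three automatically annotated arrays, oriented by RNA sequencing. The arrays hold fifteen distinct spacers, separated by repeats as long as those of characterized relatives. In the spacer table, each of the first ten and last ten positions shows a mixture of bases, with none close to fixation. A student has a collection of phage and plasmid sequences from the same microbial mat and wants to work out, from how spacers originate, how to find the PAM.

Search with the spacers as they stand, and read the flanks at the edges of full-length matches. This follows from how the data arise.

A spacer is captured from foreign DNA beside a PAM and stored between repeats. Its annotated sequence is therefore the captured piece plus any k repeat bases wrongly included, as can happen in short arrays. Each such base matches the target about one time in four, adding about 0.75k mismatches and displacing that flank by k positions.

Because repeats are nearly identical, those bases would form almost invariant terminal columns. Here both ends vary and the repeats are full length, so k is zero, and there is neither a penalty nor a shift.

The match edges thus mark the protospacer edges. Exclude hits in arrays, filter mismatches over the whole spacer, and take ten bases per side from the spacer-matching strand. Remove redundant targets and plot the flanks. Unrelated sequence averages out, while a PAM should recur at the 5′ edge across independent spacers. An interference assay must then confirm it.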